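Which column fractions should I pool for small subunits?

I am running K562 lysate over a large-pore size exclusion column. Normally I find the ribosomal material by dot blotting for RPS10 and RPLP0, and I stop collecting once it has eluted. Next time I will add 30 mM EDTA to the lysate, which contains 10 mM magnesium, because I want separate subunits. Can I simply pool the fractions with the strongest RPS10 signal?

A column sorts particles by their size in solution, and an antibody reports its target wherever that target ends up. EDTA removes the magnesium that keeps rRNA tightly folded, so subunits expand and shed certain proteins. At 30 mM, RPS10 appears to be lost virtually completely. It should elute late, the equivalent of the top of a sucrose gradient, and pooling on it could miss your subunits altogether. Expect RPLP0 both with the large subunit and in a pool without 28S.

Choose your pool by rRNA instead.

1. Run lysate with and without EDTA, collecting through the late fractions.
2. Use absorbance and extracted RNA to find intact 18S and 28S in each run, and confirm dissociation. Expanded subunits elute slightly earlier than native subunits.
3. Run Westerns across the elution alongside input, because dots cannot distinguish full-length protein from fragments.
4. Pool the fractions rich in 18S with the least 28S.

Support for this behavior is narrow, so let those Westerns confirm it in K562. RPS10 remains fine for your untreated runs.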